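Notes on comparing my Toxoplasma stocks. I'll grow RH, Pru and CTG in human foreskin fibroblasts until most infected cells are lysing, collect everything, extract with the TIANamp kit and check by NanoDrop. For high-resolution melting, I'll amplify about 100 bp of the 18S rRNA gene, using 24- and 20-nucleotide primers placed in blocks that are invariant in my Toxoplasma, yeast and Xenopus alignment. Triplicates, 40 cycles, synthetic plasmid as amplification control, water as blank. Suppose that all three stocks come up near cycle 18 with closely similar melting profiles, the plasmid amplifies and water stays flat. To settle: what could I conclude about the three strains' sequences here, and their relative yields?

Collecting everything means extracting fibroblast DNA too, and NanoDrop cannot distinguish it from parasite DNA. Primer sites invariant across Toxoplasma, yeast and Xenopus are almost certainly present in human 18S, so both templates should amplify.

Is the host share large enough to matter? Roughly, each parasite carries a hundred rDNA copies and each fibroblast several hundred. At a few dozen parasites per infected cell, parasite copies would dominate a fully infected monolayer, but host copies could reach half or more if only a tenth of cells were infected. That fraction is unmeasured and may well differ between fast-growing RH and the slower strains. Cycle 18 therefore counts both templates, and a shared human product could make the melts look more alike. Neither plasmid nor water tests this.

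I need an uninfected fibroblast control and Toxoplasma-specific primers, with a single-copy target for yield and sequencing for identity. For now, the extracts contain similar total amplifiable 18S, but I cannot conclude that the strains have identical sequences or equal yields.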